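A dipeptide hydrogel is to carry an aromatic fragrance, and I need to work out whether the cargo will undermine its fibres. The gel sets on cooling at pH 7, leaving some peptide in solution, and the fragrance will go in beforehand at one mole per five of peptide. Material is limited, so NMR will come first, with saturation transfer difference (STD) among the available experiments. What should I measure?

These fibres coexist with a pool of their own building blocks. If material passes between the two, the host has no set capacity, and a guest may add to it as well as sit on it. A binding signal then reflects both the size of the pool and the pace of exchange.

In an amino acid gel, even a bulky, exchanging additive can enter and stiffen the network while gelator STD falls, probably through slower release. A fall also occurs with softening or no change. That evidence covers just one gelator, so for my peptide it is only a suspicion. Still, if I read fragrance STD and reduced peptide STD as displacement, I might reject a cargo that reinforces its carrier.

I will therefore interpret peptide STD only beside two other measurements. Fully relaxed proton spectra against a coaxial standard, taken once intensities settle, will give dissolved peptide with and without fragrance at equal total peptide. Carbon-13 cross-polarisation magic angle spinning on undried gel should show whether any fragrance is rigid. Broad fragrance peaks with less dissolved peptide would suggest co-assembly and possible stiffening. More dissolved peptide would suggest softening. I will reserve enough of both gels to settle it on the rheometer.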